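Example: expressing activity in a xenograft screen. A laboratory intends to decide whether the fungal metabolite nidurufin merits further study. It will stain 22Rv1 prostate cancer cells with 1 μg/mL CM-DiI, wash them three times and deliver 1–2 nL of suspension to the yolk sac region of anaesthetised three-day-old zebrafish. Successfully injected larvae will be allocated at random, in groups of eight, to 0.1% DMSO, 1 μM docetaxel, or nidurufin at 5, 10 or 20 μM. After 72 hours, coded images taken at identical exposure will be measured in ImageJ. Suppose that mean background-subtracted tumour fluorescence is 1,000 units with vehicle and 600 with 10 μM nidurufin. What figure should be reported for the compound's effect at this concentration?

We start with the ratio: 600 divided by 1,000 leaves 60% of the vehicle signal. Background has been subtracted and exposures match, so the two means are comparable.

Could unequal injections have produced that gap? Nanolitre deliveries certainly vary, but we randomise after injection, so heavy and light grafts have no preferred group. If starting loads vary by roughly 25–30% between larvae, two means of eight will differ with a standard error of about 13–15%. We would need an imbalance nearly three times that size to explain the whole effect. Injection variation makes our estimate less precise, but it is an unlikely explanation for it, and the neighbouring doses provide a check.

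We should also ask what the fluorescence represents. CM-DiI is loaded once and shared between daughter cells, and some can persist in debris. It therefore tracks retained labelled graft better than it counts cell divisions. That is usable for a first screen in which every group is stained alike and docetaxel provides a benchmark, provided we don't translate the number into a percentage of cells killed or divisions prevented.

We should report a 40% reduction in tumour fluorescence relative to vehicle after 72 hours at 10 μM nidurufin, calculated as 100 × (1 − 600/1,000), with its confidence interval from the individual larvae. That supports taking the compound on to further study.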